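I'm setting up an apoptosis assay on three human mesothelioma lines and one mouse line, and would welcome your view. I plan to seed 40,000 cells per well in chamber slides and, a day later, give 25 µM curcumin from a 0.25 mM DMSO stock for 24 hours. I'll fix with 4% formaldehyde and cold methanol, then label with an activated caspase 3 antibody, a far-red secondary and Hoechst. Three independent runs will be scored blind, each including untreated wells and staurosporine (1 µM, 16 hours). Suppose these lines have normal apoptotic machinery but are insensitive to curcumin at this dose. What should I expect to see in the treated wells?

Let's start with what this assay normally relies on. It works for adherent cells given a trace of concentrated drug, so that the medium is essentially unchanged and the cells stay on the glass to be scored. Mesothelioma lines are adherent, so we next check the dosing. We divide 25 µM by 250 µM and get one in ten, which means the treated wells will contain 10% DMSO.

How much would matter? Most lines tolerate roughly 0.1 to 0.5% for a day, and toxicity is common at a few percent. We are at about 1.4 M solvent for 24 hours at 37°C, enough to disturb membranes, mitochondria and attachment. Insensitivity to curcumin gives no protection against that. Our untreated wells will look healthy and staurosporine will show that the staining works, but neither contains this much DMSO, so we would blame the damage on curcumin.

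We might also worry that curcumin, unlike most test compounds, is fluorescent. However, it emits mainly in the green, and methanol should extract much of it, so it is unlikely to affect a far-red readout.

So we should expect badly damaged treated wells in all four lines, with rounded, shrunken cells, substantial detachment and condensed nuclei. Activated caspase 3 will probably be raised among the remaining cells, although necrosis and loss of dying cells during washing could keep that count modest. This would be solvent toxicity masquerading as curcumin sensitivity. To fix it, we make a 25 mM stock, dilute it 1:1,000 to give 0.1% DMSO, and add a matching vehicle control. If 0.25 mM was a slip for 25 mM, we confirm that before dosing. With that stock, insensitive lines should look like the vehicle wells, with only occasional positive cells, while staurosporine gives clear staining.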